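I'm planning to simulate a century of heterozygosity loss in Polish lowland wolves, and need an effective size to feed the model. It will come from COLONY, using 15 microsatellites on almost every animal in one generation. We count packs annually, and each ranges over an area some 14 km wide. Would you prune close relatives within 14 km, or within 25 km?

Look at how far each rule extends compared with a single family. When almost everyone is in the dataset, pruning past that boundary takes out individuals who belong to other groups in their own right. The remainder is smaller and differently composed, and any resulting bias passes into every calculation built on it.

Your 25 km option would prune between packs. You might expect the loss of siblings to inflate Ne, but well-sampled wolves can show the opposite, with estimates roughly 40% lower at 25 km than at 10 km. This is unexplained, and how widely it holds is uncertain. Since heterozygosity decays by 1/(2Ne) per generation, an error that large would make your simulated loss about two-thirds faster.

Use 14 km, so that pruning stays at territory scale and is less likely to drag Ne down. Rerun COLONY at 10 and 25 km to show the sensitivity, giving the sample size each time. Before starting the simulations, compare these estimates with your pack count, a rough measure of demographic Ne in European wolves. Take the last years' counts if numbers are rising, and feed the model the territory-scale estimate that agrees best.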